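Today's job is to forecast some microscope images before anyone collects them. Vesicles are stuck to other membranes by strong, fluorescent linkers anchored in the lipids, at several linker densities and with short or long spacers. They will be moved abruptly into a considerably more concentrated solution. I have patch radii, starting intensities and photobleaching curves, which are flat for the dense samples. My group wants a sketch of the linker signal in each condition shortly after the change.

What force will these bonds feel? The flat curves tempt me to draw unchanged bright patches, but they describe unloaded bonds. Once expelled water forms a blister, nearby bonds are stretched, and the resulting chemical potential gradient is much steeper than anything diffusion works with. They should slide intact toward close contact. Even my densest sample needs holes, provided blisters open.

That proviso comes first. I compare the pressure jump ΔΠ with c√(k·kBT), built from bond density c, stiffness k and thermal energy kBT. As a guide for biotin-neutravidin, I expect almost nothing at 25 mM and up to about half the patch lifted at 100–150 mM.

Above threshold, I draw essentially black holes on a fairly even background, without bright borders. I enlarge the outline by about the hole area. With bonds conserved, I multiply the starting brightness by initial area divided by remaining adhered area, a factor that may be close to one.

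For position, fractional penetration from the edge follows √(D/(RKΔΠ)), where D is gap solute diffusivity, R is patch radius and K is water permeability of the membrane. For size, spacing and distance from the edge, I use √(αz/K), where α is Darcy mobility and z is gap height. Crowding reduces both D and α. Dense, short linkers therefore get a fine peripheral ring of holes, while sparse or long ones get larger holes spread more widely. I'll present these as trends, because they rest mainly on theory and simulation.

I'll also request immediate two-colour imaging to match holes with lipid domes. Conservation hasn't been widely checked, so we should total the background-subtracted linker signal over the adhered area. Constancy supports sliding, and a drop exceeding photobleaching points to rupture.

Finally, I'll label the sketches "early times". Later, blisters may bud, long-spacer contacts may heal, and blisters between sparsely linked vesicles may wander and merge.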